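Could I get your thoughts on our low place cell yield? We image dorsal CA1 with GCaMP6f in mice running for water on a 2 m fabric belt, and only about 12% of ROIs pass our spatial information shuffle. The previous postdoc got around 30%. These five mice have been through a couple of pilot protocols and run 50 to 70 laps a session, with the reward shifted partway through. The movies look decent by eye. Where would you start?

I'd start by scoring the laps before and after the reward shift separately. Fields that follow the reward or remap get smeared in a whole-session average, and your pilot protocols may have encouraged reward following, especially if they used a different belt. That effect varies between labs, so check whether your fields move with the water. Compare against equal lap counts from the postdoc's data, using identical code.

If yield stays low, check these in order:

1. The analysis may differ. If the old data also score poorly, match the postdoc's ROI curation and shuffle, and exclude frames below about 2 cm/s.
2. The mice may be ignoring the belt. Look for anticipatory licking, refresh worn cues, and try a week of fixed reward or a naive mouse.
3. Position may be drifting. If rasters slant, reset position each lap.
4. Expression may be too high by now. Exclude cells with filled nuclei or unusually slow transients.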